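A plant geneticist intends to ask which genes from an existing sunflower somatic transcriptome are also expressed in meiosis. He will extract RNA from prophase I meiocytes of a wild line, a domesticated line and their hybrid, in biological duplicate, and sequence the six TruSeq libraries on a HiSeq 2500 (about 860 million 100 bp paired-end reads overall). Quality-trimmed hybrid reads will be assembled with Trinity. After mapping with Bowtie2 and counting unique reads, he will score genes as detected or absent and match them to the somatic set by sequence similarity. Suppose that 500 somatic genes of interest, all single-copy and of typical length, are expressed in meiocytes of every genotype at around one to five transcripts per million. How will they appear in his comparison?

Let's follow these transcripts through the steps. Extraction recovers ordinary mRNA, oligo-dT beads, if used, retain it, and tube losses are largely unselective. Fragmentation, priming, ligation and PCR skew coverage somewhat, while trimming removes few bases. None should erase typical transcripts.

Could sampling miss them? Conservatively, we have about 70 million read pairs per library, so one to five transcripts per million gives roughly 70 to 350 pairs per gene. We would need losses approaching a hundredfold to make zeros common. Pooling the two hybrid libraries gives roughly 20- to 90-fold coverage of a 1.5 kb transcript, enough for assembly and similarity matching.

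What about counting only unique reads? Trinity may separate alleles or isoforms, making shared reads ambiguous even for single-copy genes. That could lose an occasional gene with nearly identical contigs, but distinguishing stretches usually retain reads, and counting at gene level avoids the problem. Parental differences should mostly fall within Bowtie2's mismatch tolerance, especially as the hybrid carries alleles from both lines.

We should therefore see nearly all 500 detected in all three genotypes, with tens to hundreds of counts per library, and correctly classed as shared between somatic tissue and meiocytes.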